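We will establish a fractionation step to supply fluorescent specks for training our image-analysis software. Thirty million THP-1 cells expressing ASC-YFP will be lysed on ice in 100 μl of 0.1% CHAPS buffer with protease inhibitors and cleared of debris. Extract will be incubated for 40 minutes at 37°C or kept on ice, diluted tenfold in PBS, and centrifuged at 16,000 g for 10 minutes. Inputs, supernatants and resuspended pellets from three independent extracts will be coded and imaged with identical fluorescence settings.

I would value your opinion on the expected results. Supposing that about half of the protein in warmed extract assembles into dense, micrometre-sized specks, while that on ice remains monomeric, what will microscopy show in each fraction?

The warmed extract should give a pellet rich in bright specks, while the extract kept on ice should leave essentially all its fluorescence in the supernatant.

The warmed input will show micrometre-sized puncta over a diffuse background. Its supernatant will contain few or no puncta, with diffuse fluorescence about half as bright as the cold supernatant. Its resuspended pellet will show abundant specks against a dark background, some of them in clumps. The cold input and supernatant will both be evenly fluorescent and about equally bright at matched dilution, and the cold pellet will be nearly blank apart from traces of carried-over liquid.

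The separation follows from particle size. As a rough estimate, a dense protein particle one micrometre across sediments at around a millimetre per second at 16,000 g, so ten minutes is ample to clear a millilitre of extract. Monomeric ASC-YFP, at about 50 kDa, barely moves in that time. The tenfold dilution slows further assembly, while specks that have already formed are stable enough to survive it.

One might ask whether YFP makes ASC assemble or sediment differently from the untagged protein. That would matter if you were inferring how native ASC behaves, but your product is the fluorescent speck itself. Dense particles of this size will pellet with or without a tag, and the tag is far too small to bring down the monomer. Both temperature groups also carry the same fusion, so it does not alter the prediction.

The design suits its purpose, with the cold control, coded samples and three extracts showing whether enrichment is reproducible. Resuspend the warmed pellets gently but thoroughly, at a dilution that separates individual specks, and use them for your training images.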